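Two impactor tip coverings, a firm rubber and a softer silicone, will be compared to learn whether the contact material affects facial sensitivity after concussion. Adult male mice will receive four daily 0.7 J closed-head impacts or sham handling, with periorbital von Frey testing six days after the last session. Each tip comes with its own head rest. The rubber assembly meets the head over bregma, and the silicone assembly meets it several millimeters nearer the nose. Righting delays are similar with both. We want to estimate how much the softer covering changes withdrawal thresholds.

The two head rests put the impact in different places, so material is confounded with site. Repeated hits over bregma can lower periorbital thresholds clearly, while identical hits about 5 mm forward can leave them almost unchanged. Silicone could therefore appear protective through position alone. Comparable righting does not remove this concern, because loss of consciousness can be similar with or without trigeminal sensitization.

1. We will adjust both rests to center contact over bregma, using the same external landmarks. Ink transferred from the tip will verify each impact. This step matters most, because no analysis can separate two factors that always change together.

2. Expected effects will be drawn only from work using the same site.

3. Using rubber alone at 0.7 J, we will pilot bregma and the forward position alongside shams. We will fit threshold = sham mean + site effect and estimate bregma minus forward directly, with a 95% confidence interval. Significance at only one site will not count as proof that the sites differ.

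4. The bregma effect and its variability will guide group sizes. Mice will then be randomized to sham, rubber or silicone and tested blind. The primary estimate will be silicone minus rubber, both over bregma, with its interval.

5. Grimace scores near day five and trigeminal ganglion Egr1 near day seven will serve as confirmation. Brain Gfap, Aif1 and Cd68 will be descriptive only, since glial expression can increase without detectable allodynia.

6. Rubber over bregma will be the positive control. Should it delay righting without lowering thresholds, we will review the ink records before changing energy or questioning the filaments.

Knowledge of the site effect is narrow, its mechanism is untested and no exact placement tolerance is known. Step 3 checks it on our equipment. Our conclusions will apply only to this sex, energy, device and testing day.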